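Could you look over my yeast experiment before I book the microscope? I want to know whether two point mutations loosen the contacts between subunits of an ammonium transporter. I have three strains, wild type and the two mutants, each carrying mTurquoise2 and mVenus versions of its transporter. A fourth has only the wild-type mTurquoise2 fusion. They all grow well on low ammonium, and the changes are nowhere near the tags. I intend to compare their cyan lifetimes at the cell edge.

Build two more strains first, each carrying only a mutant's mTurquoise2 fusion. Healthy growth and distance from the tag do not guarantee an unchanged donor. Its lifetime can move by a few tenths of a nanosecond without any acceptor, enough to mimic or erase FRET. These shifts are poorly understood, so you have to look for them directly.

Image all six strains at every booking, keeping the settings and membrane selection constant. For each transporter, divide the two-color strain's amplitude-weighted lifetime by that of its own cyan-only strain, and subtract the ratio from one. Compare those efficiencies, since raw lifetimes cannot establish loosened contacts.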